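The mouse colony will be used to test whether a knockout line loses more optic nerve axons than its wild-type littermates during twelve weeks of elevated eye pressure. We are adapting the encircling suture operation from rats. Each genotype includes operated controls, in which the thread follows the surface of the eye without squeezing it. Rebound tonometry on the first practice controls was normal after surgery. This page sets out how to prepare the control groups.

In rats, a thread lying flat can produce sustained hypertension three to five weeks after a normal postoperative reading. The evidence is limited and does not cover mice, so check your own animals before trusting that fit.

1. Tie control loops with obvious space between the exposed thread and the conjunctiva. Retie any that settle flat after knotting. Room for forceps is an inadequate test, because snug loops have it too.
2. Photograph pilot eyes and track their pressure for at least five weeks. No gap size is established, so reproduce the fits that stay at baseline.
3. Fix an acceptance rule in advance to keep exclusions unbiased. A workable rat rule is at least 80% of readings below 20 mmHg. Adjust the cutoff to your mouse baselines.
4. Measure all groups weekly through week twelve, awake and at a consistent hour, and review individual trends. Unnoticed hypertension in controls would shrink the apparent axon loss and could distort the genotype comparison.
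5. Breed spare mice and report every exclusion, since slack does not guarantee normal pressure.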